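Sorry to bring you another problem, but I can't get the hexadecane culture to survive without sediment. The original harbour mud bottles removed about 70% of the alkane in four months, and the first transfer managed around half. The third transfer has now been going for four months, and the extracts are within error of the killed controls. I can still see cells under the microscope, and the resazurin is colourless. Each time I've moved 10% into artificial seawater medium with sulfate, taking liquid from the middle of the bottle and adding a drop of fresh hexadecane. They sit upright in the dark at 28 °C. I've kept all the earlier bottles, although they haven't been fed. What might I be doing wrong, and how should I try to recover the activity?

My best bet is that you are leaving the degraders behind. Hexadecane is practically insoluble, so they tend to live on the oil and on oily particles, and liquid from the middle of the bottle misses both. The cells you see may just be bystanders.

Go back to the original bottles and the first transfer, which have a good chance of reviving because these cultures tolerate starvation well. Measure sulfate and sulfide, restore sulfate to about 20 to 28 mM, and refeed with hexadecane. If sulfide is above roughly 10 mM, let the solids settle and replace most of the liquid with fresh medium. Once sulfide is rising again, transfer 20 to 30% as shaken slurry, including the oily layer, and keep the parents.

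Set up duplicates that separate the likely causes:

- Poor inoculum is the likeliest, so compare whole slurry with your usual mid-bottle liquid in otherwise identical bottles.
- Too little contact area comes next, since mud spreads the oil and a single drop offers little surface. Give one slurry set hexadecane coated onto sterile sand or a glass fibre filter. Incubate all the bottles nearly horizontal, with the oil away from the stopper, which absorbs it.
- The mud may also supply nutrients or bind sulfide. Give another set about 5% autoclaved mud, and check that your medium includes trace metals, selenite, tungstate and vitamins with B12. If mud works and sand doesn't, its contribution is probably chemical.

Follow sulfide every two or three weeks against bottles without hexadecane, which matter especially where mud is present. Complete oxidation gives about 12 moles of sulfide per mole of alkane, so you should see activity well before the extracts show it. Allow three to six months, and transfer while sulfide is still climbing.

If only the muddy bottles work, maintain a line on sterile mud and halve the amount at each transfer. A culture that needs a little sediment is still perfectly usable.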